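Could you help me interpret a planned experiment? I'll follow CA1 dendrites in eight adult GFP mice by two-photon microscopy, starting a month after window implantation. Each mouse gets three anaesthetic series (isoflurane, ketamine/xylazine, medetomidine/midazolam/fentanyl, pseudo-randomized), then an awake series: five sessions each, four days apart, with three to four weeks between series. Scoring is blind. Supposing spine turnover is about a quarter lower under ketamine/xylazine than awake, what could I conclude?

Let's follow a spine from the dendrite to our turnover figure. First it has to form or disappear in a mouse with a particular history. Our awake series always comes last, roughly four months after the first series begins, so age and previous exposure travel with that condition. To create the result, they would have to raise awake turnover by about a third. Ageing in adults and settling after surgery should leave turnover steady or lower it, which would shrink our difference. A lasting anaesthetic rebound is conceivable, but three to four weeks is a long recovery for CA1 spines, many of which turn over within weeks. A persistent rise that large is unlikely.

Next the spine has to appear in the image. Awake movement can blur it out of one session and return it in the next, giving us a false loss and a false gain. If real turnover were roughly 15% per interval, we'd need about five extra percentage points of error. Poor stacks could do that, but head fixation, registration and rejection of moving frames normally keep it in check. We also have a useful comparison built in, because all three anaesthetics suppress movement. If stillness explained the result, all three should show a similar reduction.

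Finally, the spine has to survive until the next session to be counted. We miss those that come and go within four days, and optically merge some close neighbours. The interval and optics are the same throughout, so this mainly limits our claim to resolvable changes over four days, most of which the mouse spends awake.

We could reasonably conclude that repeated ketamine/xylazine anaesthesia lowers four-day CA1 spine turnover by about a quarter relative to awake imaging in these mice. We should report gains, losses and density alongside it, and show the other two anaesthetics for comparison. The fixed final position of the awake series deserves a mention, but is unlikely to explain the effect.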